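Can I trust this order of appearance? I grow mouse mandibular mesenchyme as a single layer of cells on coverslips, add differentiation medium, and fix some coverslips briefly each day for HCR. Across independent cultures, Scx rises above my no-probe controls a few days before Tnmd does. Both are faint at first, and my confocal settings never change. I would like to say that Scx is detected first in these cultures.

Yes, you can read the time course as it stands.

The time to distrust such an order is when it comes from fixed whole mounts of dense tissue, such as the embryonic face. Faint early expression can go unseen there, so the weaker gene seems to start late. Extra probe or bright staining in another organ cannot validate that negative, and onset has to be called on fresh-frozen sections.

Your cells came from the jaw, but you stain them as a briefly fixed monolayer. They already meet the reagents directly, much as cells in a section do, so sectioning would gain you nothing.

Go ahead with ordinary scoring. Set a threshold for each channel from the no-probe coverslips, apply it to every time point, and record the first day on which each gene exceeds it in each culture. If Scx is already present in your first sample, give its onset as at or before that day. Then report that Scx was detected before Tnmd by HCR in monolayer cultures sampled daily.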